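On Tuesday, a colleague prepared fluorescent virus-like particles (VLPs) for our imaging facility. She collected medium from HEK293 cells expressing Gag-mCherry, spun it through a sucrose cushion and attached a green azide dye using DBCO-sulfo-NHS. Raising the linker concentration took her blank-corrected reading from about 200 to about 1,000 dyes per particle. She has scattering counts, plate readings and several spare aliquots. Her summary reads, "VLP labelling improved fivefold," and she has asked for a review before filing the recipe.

Filing that summary would credit VLPs with a gain that may belong to extracellular vesicles. These cross the cushion too, and sharing a parent cell does not make them equally reactive. A vesicle minority can hold almost all the dye while only around one VLP in twenty is visibly labelled, even after optimisation.

She should first ask whether vesicles alone explain her reading. Tracking a spare aliquot in mCherry and scattering modes gives their fraction, f = 1 − VLPs/total. She should then apply her new recipe to vesicles from mock-transfected cells, keeping the growth schedule and vesicle concentration the same. If their blank-corrected load, E, approaches 1,000/f, little dye remains for the VLPs. Their estimated load is (1,000 − fE)/(1 − f), with replicate errors propagated.

Because mock vesicles are only a stand-in, she also needs two-colour images. The figure to file is the percentage of mCherry spots with a green peak within about 200 nm. If both checks implicate vesicles, she should offer the facility labelled vesicles or try genetic display on the VLPs.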